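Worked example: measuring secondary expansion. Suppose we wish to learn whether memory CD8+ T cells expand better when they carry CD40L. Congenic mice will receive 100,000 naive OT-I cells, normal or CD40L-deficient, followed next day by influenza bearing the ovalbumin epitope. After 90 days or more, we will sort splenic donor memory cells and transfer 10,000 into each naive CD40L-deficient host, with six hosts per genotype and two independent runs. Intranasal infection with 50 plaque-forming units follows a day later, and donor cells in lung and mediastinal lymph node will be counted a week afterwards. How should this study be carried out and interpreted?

Because the hosts lack CD40L, the normal donor cells are its only source, which makes the comparison informative. One concern is that the groups could clear virus at different rates and so see different amounts of antigen. However, only a fraction of the 10,000 cells will engraft, perhaps a thousand or so, and they need several days to expand and reach the lung. Both groups should therefore see similar antigen loads while expansion is being programmed. A late difference in clearance is possible, but would probably follow from unequal expansion, and faster clearance by the larger population would tend to narrow the gap.

The sorting reagents also do more than label cells. Peptide-MHC tetramers can stimulate them, and bound antibodies can promote their removal after transfer. Both genotypes receive the same treatment, so this should affect yield rather than the comparison. Sorting on the congenic marker with minimal antibody, and without tetramer or anti-CD3, keeps the effect small. Similarly, tubes, syringes and lung digestion all lose cells, but there is no good reason for them to select by CD40L genotype. Cold, protein-containing buffer and alternating the order of the groups are sufficient precautions.

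The study can proceed as planned, using sex-matched hosts that are congenically distinct from the donors, equal numbers of viable memory cells and the same virus preparation. Absolute live donor counts in lung and node at day seven should be compared on a log scale, accounting for run. Consistently higher counts with normal cells would show that CD40L on the CD8+ cells supports secondary accumulation, while similar counts would argue against a substantial requirement in this setting. Since the deficiency is present from priming onwards, a difference would not by itself establish whether CD40L acted during memory formation or during recall.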